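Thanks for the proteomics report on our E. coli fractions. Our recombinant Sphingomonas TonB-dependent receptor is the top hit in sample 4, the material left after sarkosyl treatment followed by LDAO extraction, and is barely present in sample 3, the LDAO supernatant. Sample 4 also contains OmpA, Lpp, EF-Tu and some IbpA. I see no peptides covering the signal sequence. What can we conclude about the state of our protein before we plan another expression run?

Your receptor may be aggregated, but these data don't prove it. IbpA suggests inclusion bodies, which pellet with membranes and resist both detergents. However, OmpA and Lpp show that envelope remains too, so folded but unextracted protein is possible. Sarkosyl itself can leave a recombinant porin insoluble, and might do the same to your receptor. Missing signal peptides don't establish export, since these are often undetected anyway.

Run these tests before growing more:

- Compare unheated and boiled sample 4 on a cold, low-SDS gel. A shift supports folding, though its absence is inconclusive.
- Treat some with 8 M urea, which dissolves aggregates but generally leaves inserted barrels behind.
- Re-extract some with 1% Zwittergent 3-14 after lysozyme and EDTA. Also try that detergent on total membranes that have never seen sarkosyl, since failure on sample 4 alone doesn't show misfolding.

If it's folded, change the extraction. If it's aggregated, try weak induction at 18 to 20 °C with a pelB or OmpA leader, with refolding from inclusion bodies as the fallback.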